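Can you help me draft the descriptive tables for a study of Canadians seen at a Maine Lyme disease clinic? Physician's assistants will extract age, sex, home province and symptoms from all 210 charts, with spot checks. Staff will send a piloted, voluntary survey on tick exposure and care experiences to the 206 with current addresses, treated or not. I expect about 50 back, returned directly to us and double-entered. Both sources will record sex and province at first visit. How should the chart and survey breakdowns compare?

Each patient enters the chart series by attending the clinic, then enters the survey only by receiving it, choosing to answer and sending it back. In between, a patient may recover, remain ill or move. None of that alters sex or province as recorded at first visit, so both sources measure the same things. Invitations reach treated and untreated patients alike, and the four without addresses can shift a percentage by at most about two points.

The main opportunity for divergence is the decision to reply, since only about a quarter will. Suppose, for illustration, that 60% of the cohort is female. If women reply 1.25 times as often as men, respondents will be about 65% female, and at 1.5 times, about 69%. Chance alone gives a rough 95% range of 12 points either way for a common category when 50 are drawn from 210. Exceeding that would take nearly a twofold difference in response rates. A modest tilt is plausible, but nothing here suggests one that large by sex or province.

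Tick exposure and care experiences are more vulnerable, because a memorable bite or a frustrating consultation can itself prompt a reply. Those answers have no planned chart counterpart and should be described as respondents' reports, even if the demographics match.

The two breakdowns should therefore look broadly alike, with the same leading provinces and a similar sex balance, usually within about 5 to 10 points. Small provinces may have no respondents. The first table should show sex and province as counts and percentages for all charts (n = 210) beside respondents (about 50, or 24% of 206), noting that respondents are a subset of the cohort and pooling sparse provinces. A second should give chart age and symptoms, and a third the survey's exposure and care responses, with a denominator for each item.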